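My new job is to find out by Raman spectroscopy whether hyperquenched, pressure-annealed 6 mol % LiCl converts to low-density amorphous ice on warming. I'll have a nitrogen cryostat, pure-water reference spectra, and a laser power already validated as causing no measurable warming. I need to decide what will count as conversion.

Beam heating would be the obvious objection, but the validated power covers it. What bothers me is that matching reference spectra tells me only where the sample arrives. One glass gradually unpacking could finish close to where a true phase change would.

With X-rays, this composition can look water-like while apparently only relaxing, probably because it loosens up at about the same temperature. I suspect the OH band could fool me too, and I'd report a phase that isn't there. Other labs' findings conflict, so I must check our material.

My criterion will be distinct glass transitions for the dense and expanded states. I'll run companion samples by calorimetry at 30 K/min, alongside water and concentrated LiCl: heat just past the exotherm, hold 30 minutes near 128 K, cool, rescan. A large 140 K step afterwards won't decide anything, so I need to know whether the first scan has one near 120 K. I'll also request diffraction every 2 K. If both scans share the concentrated glass's step and the halo drifts, I'll call the Raman change relaxation.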